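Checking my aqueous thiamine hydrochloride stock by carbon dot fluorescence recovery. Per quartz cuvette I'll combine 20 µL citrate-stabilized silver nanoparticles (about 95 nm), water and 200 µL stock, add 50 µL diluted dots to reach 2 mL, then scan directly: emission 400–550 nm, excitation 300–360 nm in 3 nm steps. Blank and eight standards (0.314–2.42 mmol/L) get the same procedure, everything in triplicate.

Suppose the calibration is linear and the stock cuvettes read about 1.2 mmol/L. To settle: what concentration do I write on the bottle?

The stock is diluted tenfold in the cuvette, since 200 µL goes into a final 2 mL. Whether I multiply back depends on what the calibration axis represents. My standards get the same procedure, so 200 µL of each also ends up in 2 mL. Plotting signal against the concentrations of those standard solutions, 0.314–2.42 mmol/L, already builds the dilution into the slope.

A reading of 1.2 mmol/L therefore means that my stock behaves like a 1.2 mmol/L standard. Both would be at 0.12 mmol/L inside the cuvette. I would multiply by ten only if the listed standard values were final cuvette concentrations, and as written they describe the solutions I pipette.

The reading sits near the middle of the linear range, so there is no extrapolation. Stock and standards are both thiamine in water and receive the same silver and dots, so light lost to the particles, and any effect of thiamine on pH, are covered by the calibration. Two significant figures suit an approximate reading, with the uncertainty taken from the triplicates and the fit.

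For the mass concentration, 1.2 mmol/L multiplied by 337.3 g/mol gives about 0.40 g/L.

I will label the bottle "Thiamine hydrochloride in water, about 1.2 mmol/L (0.40 mg/mL)."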